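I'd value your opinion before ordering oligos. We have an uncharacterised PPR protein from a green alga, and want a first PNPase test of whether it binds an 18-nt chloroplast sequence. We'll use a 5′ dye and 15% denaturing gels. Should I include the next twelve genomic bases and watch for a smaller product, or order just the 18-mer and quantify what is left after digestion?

The first design bundles two questions together, and gives a signal only when both answers are yes. A negative then gets blamed on the question you cared about, even if only the other one failed. Virologists undercount foamy virus in this way, since their reporter needs both infection and an active viral regulator, which many infected cells lack.

Your two questions are whether the protein binds and whether it can block PNPase that has started along those twelve bases. A tail of only eight can apparently take the enzyme through a yeast PPR protein's site, probably by unseating the protein. If yours behaves similarly, you would miss its target. Some plant PPR proteins hold firm, though, and the picture across labs is mixed, so your algal protein needs its own check.

Begin with the 18-mer, with a 3′ hydroxyl and at most one extra downstream base. Titrate around 1 µg protein per 15 µL, and score full-length survival against protein without PNPase. Include BSA and nonbinding-RNA controls, because no size shift will vouch for specificity, and gel-shift the RNA if protection fails. Then compare the longer oligo to learn whether a tail matters for your protein. For the footprint's edge, try Dis3 on a separate RNA with roughly 9 nt upstream and 12 downstream.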